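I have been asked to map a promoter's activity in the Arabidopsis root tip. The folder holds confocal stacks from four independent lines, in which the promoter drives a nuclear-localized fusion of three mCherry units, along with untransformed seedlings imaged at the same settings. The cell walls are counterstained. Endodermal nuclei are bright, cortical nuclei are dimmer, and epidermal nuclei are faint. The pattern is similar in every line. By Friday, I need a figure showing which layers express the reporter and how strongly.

A gradient like this arises when neighboring layers transcribe a reporter at different rates, or when protein made in one layer spreads into the next. Spreading is a real concern with single mCherry, even when it is targeted to the ER. Some product can miss the ER, possibly through an internal start codon or incomplete targeting, and the free protein, at about 27 kDa, passes through plasmodesmata. The dim cells then show nuclear and cytoplasmic signal while the source cells show an ER network.

Our reporter, though, is a triple mCherry fusion of roughly 80 kDa. A bulky tandem like this is just what I would choose to keep a reporter in its cell. Its signal is nuclear because it was designed to be, so faint red nuclei are no warning here. I can map the lines in the usual way.

1. I will choose stacks with matching acquisition settings and check that the endodermal nuclei are not saturated.
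2. I will assign cells to layers using the wall stain, and compare them at similar distances from the tip.
3. I will outline each nucleus in its central section and record its mean intensity, keeping imaging depth similar and ignoring haze from other planes.
4. I will subtract the background measured in the same layer of untransformed roots, and call a layer positive when its nuclei clearly exceed the control range.
5. I will average by layer within each root, then plot the lines separately with roots as the replicates.

If the faint nuclei clear background, the figure will show strong expression in the endodermis, weaker expression in the cortex and low expression in the epidermis. The legend will carry the usual note that fluorescent protein can persist through cell division. I have what I need to start measuring today.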